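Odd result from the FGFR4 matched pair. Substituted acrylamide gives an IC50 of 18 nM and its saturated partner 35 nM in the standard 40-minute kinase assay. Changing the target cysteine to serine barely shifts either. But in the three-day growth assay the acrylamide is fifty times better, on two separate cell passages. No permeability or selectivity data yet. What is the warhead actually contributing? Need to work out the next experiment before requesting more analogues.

In the kinase assay, the warhead is probably contributing very little. A twofold gap and no shift with the serine mutant suggest that reversible binding drives potency over 40 minutes. The cellular advantage looks real, but you can't yet assign it to covalent FGFR4 inhibition.

There are three explanations worth considering.

1. Slow covalent reaction with FGFR4 is my narrow favourite. Substituted acrylamides can take hours to react, which would barely register in your assay but matter over three days against millimolar ATP. This predicts growing potency with time and inhibition that survives washout after long enough exposure.
2. The acrylamide may be hitting another target. This predicts growth inhibition that doesn't track FGFR4 signalling and also appears in FGFR4-independent cells.
3. The saturated compound may have poorer exposure or stability. This predicts a large cellular gap even at early times, with both compounds washing out.

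I'd run a cellular time course with washout next. Treat your FGFR4-dependent line with both compounds, from about 1 nM to 10 µM, for one and six hours, and measure phospho-FRS2 or phospho-ERK. At concentrations giving about 90% inhibition, wash three times after six hours and follow recovery at zero, two, four and eight hours. Include DMSO and fisogatinib or BLU9931 as a covalent control. FGFR4 is resynthesised quickly, so judge persistence against that control. Alongside, run the growth assay in an FGFR4-independent line.

If only the acrylamide's effect persists, confirm with zero, one, four and about twelve hours of preincubation on wild-type and mutant kinase, plus intact mass, then use kinact/KI to guide analogues. Inhibition can be complete well before it is irreversible, so also dilute the one-hour and twelve-hour samples 100-fold and compare recovery against equally aged DMSO controls, provided those stay active. Recovery falling towards zero only in wild type supports slow inactivation. Check the enzyme concentration too, because if it is in the tens of nanomolar, tight binding could be compressing all your IC50s.

If the independent line is equally sensitive, get a kinase panel that includes those with accessible cysteines. If neither happens, measure stability in medium and intracellular concentrations, and run that dilution test before calling the acrylamide reversible, since six hours may be too short. I'd hold the analogue request until the washout is back.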